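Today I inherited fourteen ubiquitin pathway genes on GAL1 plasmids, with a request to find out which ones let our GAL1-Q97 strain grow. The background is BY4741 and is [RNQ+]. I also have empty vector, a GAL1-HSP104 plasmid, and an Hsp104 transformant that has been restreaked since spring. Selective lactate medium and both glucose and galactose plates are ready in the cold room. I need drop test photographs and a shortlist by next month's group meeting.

The shared promoter is what matters most here. Q97 will aggregate in most cells within hours of meeting galactose, while my candidates are still accumulating. If I only plate from lactate, a real suppressor could give a few specks that I would mistake for escapers. An overnight induction in liquid should turn that into an even spot, probably because Rnq1 seeds dwindle and protected cells grow out.

My order of work will be as follows.

1. I will transform everything anew from one [RNQ+] stock and keep the handling identical. The spring strain may have lost its seeds and could look misleadingly resistant.
2. I will grow three transformants per plasmid at 30°C in selective lactate. Part of each goes into selective 2% galactose overnight, and the rest continues in lactate.
3. After matching densities, I will spot both sets in tenfold steps on selective galactose and glucose.
4. My shortlist will come mainly from preinduced cultures that repeatedly grow evenly and beat preinduced vector. Weak glucose spots in that set can reflect overnight killing, so I will not insist that they match.
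5. I will record colony numbers on the direct plates. Colonies that keep appearing with a gene, and not with vector, count in its favor.
6. I will retransform the hits and confirm Q97 expression, in case the preculture enriched unrelated escapers.
7. I will blot supernatant and pellet for Rnq1. I will also express each hit without Q97 and compare soluble Rnq1 against vector on days one and seven. Seed erosion would explain rescue without proving that prion-bearing cells are protected.

I cannot assume this carries over to ubiquitin genes, since the evidence is slight and the seed explanation largely inferred. Before the full set, I will run both controls through both routes and tune the induction until Hsp104 is uniform and vector still fails. I will avoid days of passaging, which can make Rnq1 more soluble even with vector.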